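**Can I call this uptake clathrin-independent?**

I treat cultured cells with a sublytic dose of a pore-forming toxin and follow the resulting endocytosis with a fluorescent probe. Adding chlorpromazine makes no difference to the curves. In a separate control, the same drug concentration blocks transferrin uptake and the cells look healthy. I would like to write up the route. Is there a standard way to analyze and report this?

**Best answer:** First find out whether your cells stay intact with toxin and drug together. Each can be tolerated alone while the pair causes damage. Chlorpromazine can block pneumolysin-induced uptake at a low toxin dose, yet increase injury and fail to block at higher ones. Leakage or repair-associated uptake might replace the signal that the drug removed, and your toxin-free transferrin control would miss both. The mechanism is unproven and the evidence is confined to glial cultures, so test your own system as follows.

1. Titrate the toxin in your cells, going well below the sublytic limit. Hemolytic units transfer poorly between cell types. At every dose, run vehicle, inhibitor, toxin and the combination side by side.

2. Count propidium iodide-positive cells as a fraction of all cells in every group during the uptake window. The combination is the count that matters most.

3. Work where toxin still stimulates uptake, fewer than about 5% of cells are permeabilized, and the inhibitor adds no damage. If it sensitizes the cells, reduce the toxin and compare at matched cytotoxicity. Switch inhibitors if no dose works.

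4. Calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is fluorescence. Use vehicle as the control for toxin, and inhibitor alone for the combination. Compare areas under R(t) within each experiment.

5. Keep your drug activity control, and add unrelated perturbations, such as dynasore or potassium depletion, with the same damage checks. Be careful with calcium removal, which also increases lysis.

If inhibition vanishes only where damage rises, those doses cannot identify the route. Independence becomes credible when several validated perturbations fail across doses in intact cells. Even then, it applies only to the cargo you measured, since the toxin itself may enter differently.

For now, you can report only that chlorpromazine did not reduce uptake at the tested dose.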